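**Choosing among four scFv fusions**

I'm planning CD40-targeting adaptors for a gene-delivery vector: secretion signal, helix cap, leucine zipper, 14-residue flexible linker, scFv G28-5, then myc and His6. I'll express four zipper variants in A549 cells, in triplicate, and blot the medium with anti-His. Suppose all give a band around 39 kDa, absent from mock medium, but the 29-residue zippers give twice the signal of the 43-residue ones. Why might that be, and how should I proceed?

An anti-His blot of medium measures tagged protein that has been made, secreted and left intact. Your fusions share a tag, are denatured and differ by only about 1.5 kDa, so they should transfer and stain similarly.

The shorter zippers therefore probably give about twice as much secreted adaptor. Longer coils may fold less efficiently, associate and be retained in the ER, or be degraded faster. Blotting lysates alongside medium would help distinguish retention from lower production.

Take the 29-residue versions forward as leads, keeping the longer ones in reserve because they may pair more tightly. Compare CD40 binding and CD40-dependent gene delivery at matched adaptor concentrations, and let delivery decide.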